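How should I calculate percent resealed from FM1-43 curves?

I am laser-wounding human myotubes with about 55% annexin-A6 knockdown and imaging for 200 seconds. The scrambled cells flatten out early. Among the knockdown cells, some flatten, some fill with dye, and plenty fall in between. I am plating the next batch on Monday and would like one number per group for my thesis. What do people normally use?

Go back to every wounded cell after an hour and see whether it is still there. Plate Monday's batch on gridded glass, photograph and number your targets, and report missing cells divided by all cells wounded. Partial knockdown can make around half of short curves unreadable, and a threshold merely hides that. Transduce roughly eight hours into differentiation if depletion hinders fusion, as annexin loss can. Labs have had mixed results, so check that your unwounded cells stay put and your remaining targets are alive.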